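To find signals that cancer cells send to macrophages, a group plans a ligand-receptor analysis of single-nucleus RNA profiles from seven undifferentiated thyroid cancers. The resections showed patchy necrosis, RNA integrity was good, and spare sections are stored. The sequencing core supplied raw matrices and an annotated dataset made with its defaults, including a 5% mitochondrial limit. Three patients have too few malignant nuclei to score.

**1. Should those three patients be excluded?**

Not yet. Cell death within a tumor can raise mitochondrial fractions in otherwise usable nuclear profiles. The default limit may have removed most of the sending cancer cells, together with neighboring macrophages. Signaling in dying regions would then go unscored in any patient.

**2. How should the input be rebuilt?**

Start from the raw matrices, correct ambient RNA, remove doublets and require roughly 500 UMIs and 300 genes. Above all, accept nuclei with up to about half their UMIs from mitochondrial genes. Regress out that fraction in SCTransform and cluster. Subcluster any high-mitochondrial population, identifying its members through lineage markers, proliferation markers and inferred copy number.

**3. Which recovered nuclei belong in the signaling analysis?**

Use those with clear identities and evidence of death in the tissue, such as cleaved caspase-3 in the spare sections. Reject low-complexity groups without a lineage. The permissive ceiling has not been optimized, so score interactions with and without the recovered nuclei and report which ones change.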